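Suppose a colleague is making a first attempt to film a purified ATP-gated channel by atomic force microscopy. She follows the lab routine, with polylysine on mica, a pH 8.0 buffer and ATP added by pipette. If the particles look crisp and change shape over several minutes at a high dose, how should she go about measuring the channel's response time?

She should first establish whether those minutes depend on her preparation. Rat P2X4 on poly-D-lysine can need minutes and high ATP doses for movements that take seconds in other conditions. Restricted motion or attraction of ATP to the coating may contribute, but so may pH and delivery. For her channel this is a risk to test, and crisp images do not rule it out.

She should divide one batch between coated and uncoated mica. The uncoated piece can be prepared with 1 M KCl and 10 mM Tris-HCl, pH 8.0, for 30 minutes at room temperature, though particles may move and it may not suit her protein. Above all, buffer, dose, delivery and scanning must be identical. Each surface needs a control without ATP, and both responses should be judged against independently measured activity.

If only the coated sample lags, she should reduce or replace the coating. If both lag, she should check pH, delivery and protein activity, then try a supported bilayer. She should time the channel on polylysine only if its kinetics and dose response prove normal there.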